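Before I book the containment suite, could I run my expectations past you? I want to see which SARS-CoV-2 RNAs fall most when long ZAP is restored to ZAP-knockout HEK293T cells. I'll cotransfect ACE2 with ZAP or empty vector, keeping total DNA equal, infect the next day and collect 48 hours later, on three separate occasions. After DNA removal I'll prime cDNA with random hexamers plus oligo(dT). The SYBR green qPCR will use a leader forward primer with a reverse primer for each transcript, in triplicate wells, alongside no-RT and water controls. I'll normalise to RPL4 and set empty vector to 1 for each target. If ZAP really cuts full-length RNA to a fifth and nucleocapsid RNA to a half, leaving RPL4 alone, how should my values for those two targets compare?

Let me start with what each reaction sees. The leader primer paired with a reverse primer near the start of ORF1a reports full-length RNA. Paired with one in nucleocapsid, it gives a short product only from the subgenomic transcript, because on the genome those sites are about 28 kb apart. So the two targets are properly distinguished.

With perfect doubling, a fall to a fifth delays the signal by about 2.3 cycles, and a fall to a half delays it by one. RPL4 is unchanged, so it simply corrects for input.

Could unequal primer performance manufacture that difference, or hide it? Each target is compared with itself in the empty-vector sample, so a constant handicap in priming or reverse transcription divides out. What survives is the error from assuming doubling when amplification is less efficient, and that accumulates only over the one to three cycles separating your samples.

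Suppose a pair runs at 90% efficiency. A true 0.20 would read as about 0.18, and a true 0.50 as about 0.47. Even at 80%, they would read as about 0.15 and 0.44. For nucleocapsid to appear to fall as far as full-length RNA, its efficiency would have to be around 35%, which would be an obviously failing assay. Ordinary primer differences are much too small to change your ranking.

Nucleocapsid RNA may well cross threshold earlier because it is abundant, but setting each empty-vector value to 1 removes that too. The three infections will scatter somewhat, though a separation of about 1.3 cycles should be readily visible.

Your values should come out near 0.2 for full-length RNA and 0.5 for nucleocapsid RNA, so full-length RNA will show the larger fall, by about two and a half times.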